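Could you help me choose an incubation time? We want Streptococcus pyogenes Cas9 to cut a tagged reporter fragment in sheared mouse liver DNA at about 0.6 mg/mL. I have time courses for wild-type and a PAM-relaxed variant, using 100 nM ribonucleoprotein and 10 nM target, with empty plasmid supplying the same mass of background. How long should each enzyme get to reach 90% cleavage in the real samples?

The usual calculation, t = 2.3/k, assumes that cleavage goes to completion and that plasmid predicts your samples. Sheared genomic DNA can inhibit far more at equal mass. Wild-type may start almost as promptly yet plateau low, while the variant may yield nothing detectable.

Titrate both DNAs separately at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, since your preparation's strength is unknown. Sample from seconds to two hours, and fit rates with free amplitudes, as fractions of total target. Choose a loading whose plateau exceeds 90%, then read the time from that curve.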